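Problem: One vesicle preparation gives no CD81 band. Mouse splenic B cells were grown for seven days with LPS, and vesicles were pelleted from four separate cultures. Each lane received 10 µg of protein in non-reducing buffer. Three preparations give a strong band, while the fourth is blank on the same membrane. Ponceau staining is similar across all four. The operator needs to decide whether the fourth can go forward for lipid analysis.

Treat the blank lane as a real failure and hold that preparation back.

A missing CD81 band can mislead when B cells have been cultured in IL-4 alone. Their vesicles reliably show CD9 on a blot, but often show neither CD81 nor CD63. These cultures received LPS, which gives vesicles a strong CD81 signal, so the marker is suitable and there is no need to change it.

1. Use the three positive lanes to confirm that the antibody and detection worked.
2. Inspect the blank lane near 20–26 kDa for a bubble or another local transfer fault. If you find one, rerun the sample.
3. Review that culture's records for poor growth or a lost pellet. Ponceau staining shows total protein, which may be largely carried over from serum.
4. If the transfer was sound, reject the preparation and make another.

Release the other three if their CD81 exceeds that of processed cell-free medium and they show no calnexin, with cell lysate confirming that the calnexin antibody works.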